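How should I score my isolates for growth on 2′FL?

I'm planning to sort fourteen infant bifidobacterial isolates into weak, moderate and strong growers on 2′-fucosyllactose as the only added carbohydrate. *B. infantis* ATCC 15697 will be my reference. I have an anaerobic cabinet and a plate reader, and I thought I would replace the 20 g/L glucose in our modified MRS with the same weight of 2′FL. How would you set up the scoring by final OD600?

More oligosaccharide can give a lower final OD. In anaerobic microplates with BASF 2′FL, in modified MRS without acetate or Tween 80, your reference peaks at 4–8 g/L. At 20 g/L it reaches only a little over half that OD, so a good grower can look ordinary. Your isolates and reagents may behave differently, which is why each strain needs its own curve.

1. Prepare 2′FL at 2, 4, 6, 8, 10, 15, 18 and 20 g/L, keeping the base medium at the same strength. Don't just switch to one very low dose, since too little sugar also understates yield.
2. Inoculate replicate wells, include uninoculated blanks, and incubate anaerobically for 72 hours.
3. Resuspend, then measure OD600 and pH.

The cause of the drop is unknown, though it probably isn't simple acid or end-product buildup. If your high-sugar, low-OD wells do turn out more acidic, repeat with extra buffer.

Assign each isolate its category from the readings near its own maximum, and list the concentration next to every score.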